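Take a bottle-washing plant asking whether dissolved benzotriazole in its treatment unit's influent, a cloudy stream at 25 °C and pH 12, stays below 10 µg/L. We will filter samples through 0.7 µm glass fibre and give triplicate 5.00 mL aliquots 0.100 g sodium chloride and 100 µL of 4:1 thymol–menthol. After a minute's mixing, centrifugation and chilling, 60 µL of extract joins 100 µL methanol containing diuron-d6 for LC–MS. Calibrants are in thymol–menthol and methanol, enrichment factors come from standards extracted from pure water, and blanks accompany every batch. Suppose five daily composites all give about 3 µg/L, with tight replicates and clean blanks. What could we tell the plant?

Our LC–MS responds to the benzotriazole that reaches the thymol–menthol droplet. To turn that into a water concentration, we assume the influent extracts as pure water does. Detergents and other organics could shift that partitioning, although they would need to cut recovery more than threefold to make 10 µg/L look like 3. That is possible with heavy surfactant loads, but pH has a much larger and more predictable effect.

Benzotriazole has a pKa of about 8.3. It is neutral in our pure-water standards, but at pH 12 it is almost entirely an anion that stays in the water. Thymol, a weak acid with a pKa near 10.6, will consume some hydroxide, but should only bring us to roughly pH 11. That leaves just a few tenths of a percent neutral. If we take a rough partition coefficient of 30 to 100 and our 1:50 phase ratio, we recover around 40 to 70% from standards and under 1% from influent. Ion pairing might help a little, but we could easily read a hundredfold low.

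Would we notice if the water were far above the limit? Diuron-d6 goes in after extraction, so it cannot reveal the loss. Blanks would still be clean, and consistently poor extraction would still give tight replicates. We could see exactly these results.

We therefore cannot tell the plant it is below 10 µg/L. If the peak really is benzotriazole, an apparent 3 µg/L points to a likely exceedance, possibly hundreds of µg/L, though we cannot report a corrected figure from these data. We should filter as before, adjust the filtrate to about pH 5 to 6, and add isotope-labelled benzotriazole before extracting. Treating standards identically and checking recovery from spiked influent will cover the remaining matrix effects and give us a number we can report.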